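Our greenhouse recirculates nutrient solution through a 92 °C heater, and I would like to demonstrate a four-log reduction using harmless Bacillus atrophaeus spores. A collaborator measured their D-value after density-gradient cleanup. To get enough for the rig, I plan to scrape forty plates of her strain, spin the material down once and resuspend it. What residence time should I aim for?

The usual calculation is four times the known D-value, but it assumes that cleanup leaves resistance unchanged. Lightly washed Bacillus spores tend to survive wet heat longer than purified ones, even within one harvest, and plate-grown material shows the larger gap. Matching core water, calcium dipicolinate or germination would not rule this out.

Prepare the spores just as you will for the rig, record the procedure, and suspend them in nutrient solution at the challenge concentration. Heat aliquots at 92 °C, chill them at intervals and count survivors. Read the four-log time straight from a plot of log survival, without extrapolating the early slope. Add heat-up time and room for batch variation. Verify with the same material, making sure the coolest, fastest-moving liquid gets the full exposure and the inoculum is large enough to show four logs.

The evidence is limited to a few B. subtilis and B. cereus strains. To check your species, compare crude and purified portions of at least two harvests, keeping counts, storage and preheating alike.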